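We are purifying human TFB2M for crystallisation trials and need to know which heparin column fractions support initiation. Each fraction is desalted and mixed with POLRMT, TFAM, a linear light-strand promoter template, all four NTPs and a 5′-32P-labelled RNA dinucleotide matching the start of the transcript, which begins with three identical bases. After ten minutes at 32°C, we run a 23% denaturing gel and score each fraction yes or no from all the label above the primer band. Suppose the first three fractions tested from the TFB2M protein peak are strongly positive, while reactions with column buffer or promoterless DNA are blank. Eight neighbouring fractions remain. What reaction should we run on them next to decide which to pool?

Start with what the three positives tell you. Label moves above the primer when a peak fraction is present, but not with column buffer, and not without the promoter. The straightforward next step is to give the remaining eight fractions the same reaction.

If that led you to pool the wrong material, what would most likely have fooled you? The three identical starting bases deserve a thought. A dinucleotide can be extended, slip back and be extended again, making a ladder without the polymerase ever leaving the promoter. Counting everything above the primer lumps those products and ordinary abortive transcripts together with full-length RNA.

Yet consider what you are asking of TFB2M. It helps POLRMT melt the promoter and position the first nucleotides, and slipped or abortive products need those steps too. They would distort a measurement of productive transcription, but they are fair evidence for a yes or no on initiation. Restricting the nucleotides or scoring only run-off RNA would change the assay without clearly improving this decision.

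Could something else be supplying the signal? POLRMT and TFAM are already in the blank buffer reaction, so they are not sufficient under your conditions. A contaminant that tails RNA or copies DNA indiscriminately should also work with promoterless DNA. A host polymerase would have to follow the TFB2M peak and favour the mitochondrial promoter template, which is possible but a stretch. Nucleases and phosphatases would remove signal, and desalting deals with the changing salt across the gradient. The assay may saturate, but you are not trying to rank specific activities.

Run the same reaction on all eight, with the labelled dinucleotide and all four NTPs for ten minutes at 32°C. Carry along one known positive and a buffer blank, then pool the clearly positive fractions within the protein peak. I am confident that this is adequate for identifying which fractions support initiation.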